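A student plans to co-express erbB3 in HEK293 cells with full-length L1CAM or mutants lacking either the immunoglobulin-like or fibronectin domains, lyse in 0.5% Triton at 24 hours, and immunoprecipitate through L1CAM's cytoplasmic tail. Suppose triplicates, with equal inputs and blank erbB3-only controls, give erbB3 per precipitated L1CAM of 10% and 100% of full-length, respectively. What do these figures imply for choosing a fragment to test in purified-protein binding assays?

I read the figures as saying that removing the immunoglobulin-like domains loses about nine tenths of the association, while removing the fibronectin repeats loses none. Before choosing a fragment, I want to know what else differs between these constructs. All retain the cytoplasmic tail, so antibody capture should be comparable, and dividing by precipitated L1CAM corrects for differences in recovery. Equal inputs and blank erbB3-only controls deal with erbB3 supply and sticking to the beads.

Location would not cancel in that ratio. If the immunoglobulin deletion were trapped inside the cell, it would count in the denominator while perhaps rarely meeting erbB3. To explain the whole drop, though, roughly 90% of it would need to be inaccessible, relative to full-length. These domains fold as largely independent modules, and a clean deletion retaining the signal peptide, membrane anchor and tail should generally still traffic. Overexpressed erbB3 also passes through the same secretory compartments. Partial misrouting is plausible, but such complete separation is less likely, and surface staining would show it easily. Sorting also cannot explain away the positive result that the construct lacking fibronectin repeats associates fully.

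I also wonder whether the association is indirect, since 0.5% Triton can preserve complexes containing a bridging protein. That is possible, but it would still point to the same region, and purified proteins are the right way to settle it.

I would therefore choose the whole immunoglobulin-like region, Ig1–6, secreted from mammalian cells to preserve its disulfides and glycosylation, and test it against the erbB3 ectodomain. Keeping all six domains preserves the Ig1–4 horseshoe, and these data do not map the site more finely. The full L1CAM ectodomain is the positive comparator and the fibronectin region the expected negative. The percentages justify that choice, although they do not measure affinity or yet prove direct binding.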